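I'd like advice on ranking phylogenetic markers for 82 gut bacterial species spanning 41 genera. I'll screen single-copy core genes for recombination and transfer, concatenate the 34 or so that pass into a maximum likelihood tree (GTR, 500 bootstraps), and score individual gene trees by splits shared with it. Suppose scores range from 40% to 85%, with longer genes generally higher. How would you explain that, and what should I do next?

With 82 species, each resolved tree has 79 internal splits, so your range corresponds to roughly 32 to 67 matches. Short branches need enough substitutions to be recovered, and a gene of a few hundred bases will often miss them even when its history is entirely vertical.

Concatenation does have a side effect, because each gene helps build the reference that scores it, and longer genes contribute more. However, the average gene supplies about 3% of the alignment and a long one perhaps 10%. That could tip a few weak splits, but is unlikely to explain a gap of 35.

The nucleotide model also deserves a look. Gut bacteria differ widely in GC content, and third codon positions will saturate between distant groups, so GTR can favour groupings based on composition despite high bootstraps. This may affect some deep branches and reorder close competitors, but it is unlikely to generate the overall length trend.

The likeliest explanation is simply that longer genes carry more informative sites and so give more accurate trees. Low scores alone are not evidence of transfer. Next, rescore each gene against a reference built without it, check that reference with amino acids and among-site rate variation, and plot scores against informative sites. Subsampling genes to equal length will show which are unusually informative per base. Then shortlist the consistently high scorers, testing the actual amplifiable region if you want a PCR marker.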